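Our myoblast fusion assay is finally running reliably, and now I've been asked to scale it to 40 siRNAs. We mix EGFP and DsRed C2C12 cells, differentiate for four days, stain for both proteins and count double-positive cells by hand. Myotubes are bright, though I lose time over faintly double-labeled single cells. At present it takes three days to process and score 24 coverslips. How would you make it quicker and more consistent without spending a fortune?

Move to 96-well imaging plates, automate the counting and stop scoring single cells. A cell with one nucleus isn't evidence of fusion, and its faint second color could be autofluorescence, bleed-through, antibody cross-reaction, overlap or engulfed debris. Define a fused myotube as having both colors and at least three nuclei.

Since the myotubes are bright, try dropping the antibodies. Fix in 4% PFA for 10 to 15 minutes, add Hoechst and image native fluorescence, comparing a few wells with your usual stain. Include EGFP-only wells in that comparison, because some rabbit anti-RFP antibodies also recognize EGFP, making green cells and myotubes look double-positive. If those wells are red only when anti-RFP is present, drop or replace it and recheck your earlier counts. I'd spend the savings on myosin heavy chain staining in far red (MF20 from DSHB is cheap), which gives a clean myotube mask and separates failed differentiation from failed fusion.

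Use gelatin-coated, optical plastic plates, because myotubes tend to peel off glass. Start with about 10,000 cells per well, mixed 1:1, reverse transfect with 10 to 20 nM siRNA, and switch to differentiation medium at confluence. Fill the outer wells with PBS. Forty siRNAs in triplicate then fit on three plates, one replicate per plate, with room for nontargeting, Myomaker siRNA and single-color controls. Pilot one control plate first to confirm that knockdown still suppresses fusion at day four, and pipette gently, leaving a little medium behind at each change.

Take four to nine fields per well at 10x, at preset positions and fixed exposures, on any widefield microscope with a motorized stage. CellProfiler or Fiji can then report the fraction of nuclei inside double-positive myotubes, the fraction in myosin-positive cells, and total nuclei to flag toxicity. Set thresholds from the single-color wells and validate against about 20 hand-scored images. If clustered nuclei won't separate, try StarDist or use double-positive area instead.

Normalize to each plate's nontargeting wells, run the screen three times and confirm hits with independent siRNAs. Expect about a day to process each run. Without a motorized stage, a few hours on a core facility's plate imager would be money well spent.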